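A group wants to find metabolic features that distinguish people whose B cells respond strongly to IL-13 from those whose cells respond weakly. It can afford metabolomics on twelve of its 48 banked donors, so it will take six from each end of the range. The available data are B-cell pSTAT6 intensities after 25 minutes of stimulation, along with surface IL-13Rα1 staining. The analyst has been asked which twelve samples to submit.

Both available measurements pool two receptor forms, which matters when choosing extremes. Let F be a donor's full-length IL-13Rα1 and T the truncated isoform.

As a rough sketch, surface staining follows F + T. Early phosphorylation receives contributions from both F and T. Later gene induction rises with F but falls as T/F increases, because the truncated form induces many genes weakly and antagonizes its partner. Since T/F varies by donor, equal phosphorylation need not imply equal function. A "strong" group chosen on pSTAT6 may therefore contain weak responders, blurring the metabolic contrast.

Selection thus requires a later output, such as CD23. After a day with cytokine, CD23 reflects its starting level, its decline in culture and its induction. A parallel untreated culture shares the first two terms, so subtraction estimates the third:

Response = %CD23-positive (IL-13, 24 h) − %CD23-positive (medium, 24 h).

Measure this in live, negatively selected B cells, starting with 20 ng/mL IL-13. Choose the six highest and six lowest, retaining pSTAT6 as an annotation. This reasoning rests on modest donor evidence, so verify all twelve from another vial before submitting them.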